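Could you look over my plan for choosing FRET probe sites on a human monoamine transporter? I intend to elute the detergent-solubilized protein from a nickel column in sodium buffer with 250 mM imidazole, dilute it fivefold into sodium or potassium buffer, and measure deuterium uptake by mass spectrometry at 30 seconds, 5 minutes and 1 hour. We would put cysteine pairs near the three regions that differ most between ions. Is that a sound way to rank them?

Add a buffer exchange before you rank anything. Your protein would equilibrate in 50 mM imidazole, and having that in both tubes does not make the comparison fair. Detergent-solubilized serotonin transporter exchanges more in several regions when its potassium samples contain imidazole, while its sodium samples hardly respond. If your preparation behaves similarly, your top sites could owe their rank to the purification.

Divide the eluate and dialyze each portion into its own ion buffer, keeping the detergent the same. Label in triplicate at your three times, and keep the differences that exceed your replicate error. Don't reject a candidate on position alone. In the serotonin transporter, extracellular loop 3 is sensitive to the preparation and also responds to potassium after dialysis.

Should you want dilution for later screens, compare diluted eluate, dialyzed protein, and dialyzed protein with 50 mM pH-matched imidazole, in both ions. If imidazole itself drives a gap, as is likely, adding it back should recreate that gap.

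For now, design the cysteine pairs from the dialyzed ranking only.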